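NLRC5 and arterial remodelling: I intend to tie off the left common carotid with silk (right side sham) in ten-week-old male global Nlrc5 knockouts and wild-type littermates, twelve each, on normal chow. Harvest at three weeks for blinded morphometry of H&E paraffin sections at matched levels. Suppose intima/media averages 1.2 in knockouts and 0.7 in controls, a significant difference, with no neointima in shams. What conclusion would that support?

An intima/media ratio responds to both layers, so a thinner media could imitate a larger neointima. To turn 0.7 into 1.2 with no additional intima, though, medial area would have to fall by about 40%. That would be conspicuous in the areas you already measure to calculate the ratio, and it is less likely than increased intimal growth. Organised thrombus or sampling closer to the silk can also enlarge the apparent intima, but matched levels and inspection of the H&E sections largely cover that.

Because the deletion is global, I also considered whether blood pressure, heart rate, lipids or glucose could drive the difference indirectly. A roughly 70% increase would probably need a substantial disturbance, and there is little reason to expect one in young, chow-fed mice lacking a gene best known for regulating MHC class I. Ligation imposes the same dominant stimulus, stopped flow, in both groups. The clean shams show that deletion alone produces no neointima, although they can't exclude a systemic influence on the injured side. Even such an influence would still be a consequence of losing NLRC5, so it would affect the mechanism you propose while leaving the genotype effect intact.

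If NLRC5 played no part, you would expect similar ratios in the ligated arteries of both sets of littermates. Your result would therefore support the conclusion that NLRC5 deficiency aggravates ligation-induced neointima formation, raising intima/media by about 70% at three weeks in male mice, and that NLRC5 normally restrains this response. Report intimal and medial areas alongside the ratio. Assigning the effect to smooth muscle, endothelium or immune cells would be a separate experiment.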